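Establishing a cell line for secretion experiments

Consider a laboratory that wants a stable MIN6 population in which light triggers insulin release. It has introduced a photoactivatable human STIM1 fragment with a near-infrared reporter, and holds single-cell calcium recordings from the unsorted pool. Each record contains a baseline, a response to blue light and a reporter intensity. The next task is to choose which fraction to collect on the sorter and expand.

The sorting gate should be chosen from the calcium responses. Collecting the brightest fraction assumes that more actuator is at least as good, yet a fragment acting through endogenous Orai can become less effective as its level rises. Weeks of expansion could then yield a population of the poorest responders.

For every positive cell, including faint and unresponsive ones, compute (F − F0)/F0 roughly 100 seconds after light onset, where F0 is the unstimulated signal. Graph this against reporter intensity and apply a two-sided correlation test. Graph F0 as well, because elevated resting calcium reduces the quotient.

A downward trend leaves two choices. One is to collect the dimmer range that responds best. The other is to rebuild the construct with human Orai1 on the same transcript, which should make responses largely independent of expression. Verify recovery in bright cells before measuring secretion.

The inverse relationship is documented only in HIT-T15 cells, and its mechanism is unsettled. Its presence and steepness in MIN6 must be read from the recordings.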